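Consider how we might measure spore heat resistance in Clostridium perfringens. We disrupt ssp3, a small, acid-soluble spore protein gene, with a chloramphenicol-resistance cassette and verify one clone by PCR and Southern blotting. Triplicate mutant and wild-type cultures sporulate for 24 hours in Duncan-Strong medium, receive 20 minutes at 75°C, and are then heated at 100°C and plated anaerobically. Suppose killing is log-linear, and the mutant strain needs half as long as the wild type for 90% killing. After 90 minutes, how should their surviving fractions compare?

I'll begin with what log-linear killing means. If D is the wild type's time for 90% killing at 100°C, its surviving fraction after 90 minutes is 10^(−90/D). The mutant's time is D/2, so its fraction is 10^(−180/D). It loses twice as many logs over the same interval.

Could the preparation distort that comparison? The mutant might sporulate less efficiently, and the cultures will contain vegetative cells. However, 20 minutes at 75°C kills vegetative cells and heat-activates the spores. If I divide each final count by that culture's count after the 75°C step, differences in starting yield cancel. Substantial further activation at 100°C would put a shoulder on the curve, which the stated log-linear killing excludes.

I also wonder whether enough survivors will remain to count. Spore heat resistance varies widely in C. perfringens, from D values of a few minutes or less to roughly an hour or more in resistant food-poisoning strains. Starting from roughly ten million spores per ml, the mutant would become hard to count if the wild-type D were below about 30 minutes. That depends on the strain and could call for earlier samples, but it doesn't change the underlying relationship.

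A single clone could also carry a second mutation, or the cassette could affect neighbouring genes. Complementation would help assign the effect to ssp3, but the comparison here concerns the two strains, whose relative killing rates are given.

So I expect the mutant's surviving fraction to be the square of the wild type's. If the wild-type D were 90 minutes, survival would be 10% for the wild type and 1% for the mutant. If it were 45 minutes, survival would be 1% and 0.01%. In general, mutant survival is lower by a factor of 10^(90/D), so the exact fold difference requires the wild-type D value.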